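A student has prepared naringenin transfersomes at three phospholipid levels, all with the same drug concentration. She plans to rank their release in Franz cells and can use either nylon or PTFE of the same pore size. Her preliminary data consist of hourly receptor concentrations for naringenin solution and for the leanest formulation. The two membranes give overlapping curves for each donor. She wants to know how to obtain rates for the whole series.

Run every formulation on both membranes, particularly the richest in lipid. The reason follows from what a slope contains.

Released drug is either in the receptor or in earlier samples, so release per area is Q = (CV + vS)/A, for current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. Fitting the linear region to Q = k(√t − √L) gives rate k and lag L.

Write k = r(f) × h(m,f), where r is formulation f's own rate and h is membrane m's effect. Because vesicles may associate with membranes, h can depend on composition. Agreement for solution and lean vesicles thus leaves h unknown for rich ones. Moreover, a smaller h enlarges k(solution)/k(formulation), so that ratio rewards interference.

Dividing one formulation's rates on two membranes cancels r. If this quotient changes across formulations, judged by confidence intervals from about six replicates, a membrane is distorting the comparison.

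To identify which, extract the used membranes in ethanol. Reject one combining lower k, longer L and more retained drug. Since vesicle passage could inflate h, also assay receptor lipid.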